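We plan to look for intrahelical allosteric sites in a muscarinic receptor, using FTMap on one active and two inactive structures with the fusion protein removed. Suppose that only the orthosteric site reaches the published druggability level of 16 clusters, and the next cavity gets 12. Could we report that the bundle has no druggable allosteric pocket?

You would be inferring absence from a criterion established on other targets. Real cases lacking the usual hallmark fail such criteria as a group. Fly geneticists who require a visible PCR deletion can discard mutants lacking the protein, possibly because the lesion is tiny and lies elsewhere.

Your hallmark comes from soluble proteins, and misses about 40% of real interior GPCR allosteric sites, probably partly because pockets share a limited pool of probes. You could be writing off a good target.

So no, you couldn't. Potent ligands bind these sites at 7 to 13 clusters. Shortlist anything in the top three for FTMap or FTSite in any structure, combining adjacent hot spots within a cavity before rejecting it. Your cavity may well pass, and if it does, report it as a candidate needing experimental testing.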